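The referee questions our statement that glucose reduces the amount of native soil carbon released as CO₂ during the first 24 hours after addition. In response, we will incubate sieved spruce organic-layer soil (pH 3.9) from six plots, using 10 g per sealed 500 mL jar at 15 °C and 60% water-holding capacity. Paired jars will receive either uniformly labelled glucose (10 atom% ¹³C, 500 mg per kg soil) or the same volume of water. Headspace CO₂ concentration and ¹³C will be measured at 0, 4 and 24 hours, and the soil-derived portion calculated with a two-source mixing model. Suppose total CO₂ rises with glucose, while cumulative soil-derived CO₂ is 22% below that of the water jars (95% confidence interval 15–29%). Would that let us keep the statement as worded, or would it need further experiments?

Your statement concerns how much native carbon leaves as CO₂ in 24 hours, so I would look for anything that makes the mixing model misreport that quantity. The model assumes two sources and a headspace that represents what was respired. Carbonate would add a third source, and retained bicarbonate could hide CO₂, but neither matters in an organic layer at pH 3.9. Some CO₂ will dissolve, but with so little water the fraction is small and similar in both jars.

Could sealing suppress respiration once glucose stimulates it? Each jar receives about 5 mg of glucose, whose complete oxidation would use roughly 4 mL of oxygen out of about 100 mL. With sieved soil at 60% water-holding capacity and 15 °C, oxygen shortage is not a credible explanation. Isotopic fractionation can trouble natural-abundance work, but shifts of a few per mil are negligible against 10 atom% glucose and soil near 1.1 atom%.

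The more serious objection is that short-term priming may reflect microbial carbon turnover. Cells could be respiring glucose in place of their own reserves while decomposing soil organic matter at an unchanged rate. That would matter if you claimed slower decomposition or lasting carbon storage. However, those reserves are native soil carbon too, so substitution would explain your statement without contradicting it. Nor does the rise in total CO₂ conflict with it, since glucose-derived CO₂ can more than replace the missing native portion.

Finally, the paired water jars match the wetting and handling, and the measurements span exactly the period you name. With the six plots as replicates, an interval of 15–29% lies well clear of zero.

I am confident that this result would let you keep the statement as worded, without further experiments. Give the referee the 22% reduction, its interval and the incubation conditions.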